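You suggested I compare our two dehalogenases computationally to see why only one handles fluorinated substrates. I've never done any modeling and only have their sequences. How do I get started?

Start by comparing their full sequences and predicted structures, which takes about a day and needs no programming.

First, run each sequence through InterPro to identify its family. Fluoroacetate dehalogenases and L-2-haloacid dehalogenases have different folds, so if you have one of each, compare each with its own relatives. Otherwise, use BLAST against Swiss-Prot and the PDB to find characterized homologs, and align them with yours in Clustal Omega, keeping the termini. Include known defluorinators and nondefluorinators where possible, because differences that track activity across several enzymes are your best leads.

Next, submit each sequence to AlphaFold Server, or ColabFold if the work is commercial. Use two copies if the relatives are dimers, as many are. A pLDDT confidence score above 90 around the active site is encouraging, while regions below 70 shouldn't be interpreted in detail.

Open both models in ChimeraX and superimpose them with Matchmaker. Add a related crystal structure with substrate bound to locate the pocket, checking whether its catalytic residues were mutated to trap that substrate. List the differences within 5 Å of the ligand, including the halide-binding site's hydrogen bond donors, then extend to about 10 Å to catch residues that position the pocket's side chains. Keep a record of equivalent residue numbers, as they'll differ between proteins. In L-2-haloacid dehalogenases, also compare the last 40 or so residues, since this tail can affect defluorination even when the pockets match.

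I'd leave docking and molecular dynamics aside. Docking can suggest whether a bulky substrate fits, but its scores won't tell you whether a carbon-fluorine bond will break. Nor does simulated pocket compactness reliably tell you which L-2-haloacid dehalogenases defluorinate.

Aim to finish with five to ten candidate positions, then swap them in both directions and assay with fluorinated and chlorinated substrates. If both are L-2-haloacid dehalogenases, swap the tails too, alone and with the pocket changes, to check whether they matter in your pair. Losing defluorination while keeping dechlorination is good evidence that you've found a position that matters.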